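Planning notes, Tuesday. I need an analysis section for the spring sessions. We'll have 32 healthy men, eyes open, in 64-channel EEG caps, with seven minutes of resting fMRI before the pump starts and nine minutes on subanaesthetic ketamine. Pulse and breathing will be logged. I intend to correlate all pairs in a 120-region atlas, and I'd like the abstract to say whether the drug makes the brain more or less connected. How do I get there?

My instinct is to regress out pulse and breathing and test the edges. With these data, that will give mostly increases, and nothing in the output will warn me. But removing noise components found by independent component analysis (ICA) from those very scans gives many more significant changes, most of them decreases. I'd be choosing my headline by choosing my pipeline.

So I need three versions of every scan, all sharing 24 motion terms and a 0.01 Hz high-pass filter.

Version A gets my physiological model. Version B gets that model plus the time courses of the components that FIX classifies as noise. Version C gets the physiological model plus one surrogate for each of those time courses. To make a surrogate, I'll take the Fourier transform, keep the amplitudes, randomise the phases and transform back, repeating until its correlation with the original is below 0.1. C then has as many regressors as B, without their particular content.

For each version I'll compute the Pearson correlations, test infusion against baseline at the same corrected threshold, and tally significant rises and falls. It's the balance I'm comparing, as the same edges needn't change sign.

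If A, B and C agree, I can state the direction. If B and C move away from A together, I should suspect general signal loss from the extra regressors. If only B moves, as I expect, then what those components contain matters.

Would that make B the truth? Ketamine probably adds movement or physiological artefacts that ICA reduces, but the discarded components may hold neural activity too.

I don't know how much noise the drug will add in our sessions, so if the versions disagree I'll try B first as the working analysis. All three will go in one figure, and the abstract will say that the direction depends on the clean-up.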